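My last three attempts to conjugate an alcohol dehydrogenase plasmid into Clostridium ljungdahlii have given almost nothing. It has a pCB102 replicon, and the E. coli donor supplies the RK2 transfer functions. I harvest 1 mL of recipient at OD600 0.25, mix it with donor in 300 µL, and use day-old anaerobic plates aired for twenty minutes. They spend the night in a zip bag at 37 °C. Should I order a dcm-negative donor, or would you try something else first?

Keep your donor, since Dam and Dcm methylation matter little in this species, and take the water out of the mating. Twenty minutes of airing leaves the agar wet, and your bag keeps it so. Properly dried agar probably soaks up the suspension and presses the partners together. You also need about forty times more recipient, because only a few cells per million become transconjugants.

Put rich, nonselective 1.5% agar plates at 37 °C, inverted and unsealed, for one to two days, and let them become anaerobic. Harvest 40 mL of recipient at your current density and 40 mL of donor at OD600 0.2–0.5. Wash the donor in anaerobic medium, merge the pellets in roughly 100 µL, and spread them. Let the mixture dry completely, without the bag, over 12–20 hours in the anaerobic incubator. Then scrape it into 2–3 mL of medium, embed it in selective 1.5% low-melting agarose at about 37 °C, and allow up to a week.

Drying has not been widely tested, so include fresh plates with equal cell numbers to gauge your own gain.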